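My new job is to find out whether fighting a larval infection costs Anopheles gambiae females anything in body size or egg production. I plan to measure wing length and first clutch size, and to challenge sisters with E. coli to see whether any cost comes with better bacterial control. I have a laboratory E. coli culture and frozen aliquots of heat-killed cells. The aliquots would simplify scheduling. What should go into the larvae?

To look for a trade-off, I need a treatment that produces the immune gain. Heat-killed E. coli is a poor choice, since it leaves post-challenge loads in this species nearly unchanged, while a live larval infection cuts them by about 60–80%. With aliquots alone, I might find neither cost nor benefit and wrongly apply that to infection.

Perhaps dead cells are degraded and the stimulus has to last through metamorphosis, or perhaps a single dose is just too weak. My choice is the same under either explanation.

I'll put 69 nL of live E. coli in LB, about 34,000 colony-forming units, into the mesothorax of early fourth instars, alongside broth-injected and untreated siblings. Some females from each group will get a thoracic injection of live E. coli at five days old, and I'll measure their loads 24 hours later. The others will supply wings and eggs.

I won't count lower loads as better survival, because such females don't survive adult E. coli infection meaningfully better. The trade-off analysis will rest on the live group, and the aliquots get a comparison tray.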